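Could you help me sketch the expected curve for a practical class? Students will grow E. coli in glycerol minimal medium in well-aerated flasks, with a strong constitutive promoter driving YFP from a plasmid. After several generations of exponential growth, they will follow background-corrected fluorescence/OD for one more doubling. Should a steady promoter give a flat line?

You are judging production from an accumulated amount, which misleads if losses shift. In brain immune cells, for instance, cytosolic cytochrome c can understate its release from mitochondria, probably because some leaves in vesicles.

For your curve to sag, fluorescent protein would have to be lost or diluted faster than it is replaced. That can happen under your very conditions with the flavin-based reporters EcFbFP and PpFbFP, partly through degradation and possibly through flavin shortage. Their users should prefer iLOV and benchmark it against YFP or GFP.

But you are using YFP itself, which stays nearly level in these conditions and has the oxygen it needs. Sketch a flat line and run the class as planned.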